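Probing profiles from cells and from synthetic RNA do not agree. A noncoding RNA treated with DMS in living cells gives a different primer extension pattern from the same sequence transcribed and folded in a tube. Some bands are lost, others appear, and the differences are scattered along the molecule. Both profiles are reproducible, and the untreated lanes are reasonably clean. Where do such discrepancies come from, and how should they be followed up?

Most likely, the cellular RNA is bound by proteins and folds differently. Lost bands suggest protein protection or new pairing, while gained bands suggest opened structure. The transcript may also be misfolded, or the buffer and DMS dose mismatched.

First match temperature and modification level, keeping most product full length, and assign all bands, including G and U, with a sequencing ladder. Then probe cellular RNA gently deproteinized with proteinase K and phenol, both directly and after heating and refolding alongside the transcript.

If deproteinization restores the synthetic pattern, bound factors are implicated. If refolding is needed, suspect folding history. If neither works, check for different ends or natural modifications. U bands confined to cellular RNA may be pseudouridines, which can react more readily with DMS. This may not hold everywhere, so check by mapping pseudouridines with the carbodiimide CMCT.

A native gel and a magnesium titration (1 to 10 mM) help expose transcript misfolding. Test any proposed helix with compensatory mutations.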